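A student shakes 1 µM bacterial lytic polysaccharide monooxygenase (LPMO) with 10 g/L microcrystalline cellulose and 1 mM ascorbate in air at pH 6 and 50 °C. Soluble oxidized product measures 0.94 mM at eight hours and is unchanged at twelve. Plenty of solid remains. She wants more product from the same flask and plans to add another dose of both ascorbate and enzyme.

These readings come from filtering samples, digesting the soluble products with an endoglucanase and quantifying the oxidized dimers and trimers by chromatography. Each oxidized end represents one cleavage, which costs about one ascorbate.

**1. When would adding both be a poor choice?**

It can be a poor choice when the enzyme has failed while reductant remains. Product amounting to only a fifth to a half of the starting ascorbate leaves that possibility open. Enzyme alone may then restart the reaction, whereas extra ascorbate can lower the yield, probably through peroxide damage.

**2. Could much ascorbate remain in this flask?**

No. Dividing product by starting ascorbate gives 0.94 mM / 1 mM = 0.94. Soluble products alone account for nearly the whole supply, before counting oxidized sites on the solid or side reactions. New enzyme would have almost nothing to drive it.

**3. What should she do?**

She should follow her plan, adding 1 mM ascorbate with 1 µM copper-loaded enzyme to cover any lost activity. She can then incubate overnight and measure again, correcting for dilution.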